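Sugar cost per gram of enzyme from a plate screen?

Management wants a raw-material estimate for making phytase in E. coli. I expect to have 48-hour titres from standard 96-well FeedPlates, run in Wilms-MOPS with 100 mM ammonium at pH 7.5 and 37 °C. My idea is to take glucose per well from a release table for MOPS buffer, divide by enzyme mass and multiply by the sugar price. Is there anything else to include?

A quick calculation from that table risks badly inflating your sugar bill. In these plates, cell-free Wilms-MOPS at your settings receives about half as much measurable glucose when ammonium exceeds roughly 20 mM.

Make a new table using 1 mL of your full medium per well, with no cells and 0.2 g/L sodium azide (toxic). Assay separate triplicate wells over 48 hours and adjust for evaporation. Fit glucose = slope × hours + intercept below 13 mg, and cost the 48-hour value. “High release ++” plates largely escape the ammonium effect in this medium, but require their own slope and intercept.

**Comment:** Can I really hang a budget on that? What if the cultures don't follow the curve?

**Reply:** It supports a provisional budget. The curve measures cell-free delivery, and cells might consume a different amount. Look for near-zero leftover glucose and a low oxygen transfer plateau after initial growth. If both appear, submit the estimate as based on delivery. If either is missing, base the cost on a run with a pumped, known glucose feed.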